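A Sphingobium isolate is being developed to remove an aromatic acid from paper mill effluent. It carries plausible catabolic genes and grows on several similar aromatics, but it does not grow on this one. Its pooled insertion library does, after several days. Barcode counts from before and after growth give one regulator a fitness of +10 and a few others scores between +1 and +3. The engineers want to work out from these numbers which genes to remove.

Start with what the counts represent. A mutant that doubles g times multiplies by 2^g. Fitness is the log2 change in abundance, centered on the typical mutant, so

fitness ≈ g(mutant) − g(typical).

Here g(typical) is about zero. A score of +10 therefore means roughly ten doublings, however many days they took. Very poor growth can produce it.

Now suppose two repressors restrict successive steps, with flux ≈ min(first capacity, second capacity). Removing one repressor raises flux only until the other step limits it. Removing the other alone may do almost nothing. Removing both lifts both limits, but each library member has only one insertion, so that combination is never scored.

The partner must therefore be inferred. List all regulators with fitness above 1 and t above 4. Favor those that score strongly on similar aromatics, but not on a control carbon source, and that adjoin negatively scoring catabolic genes supplying a complementary step.

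Since a failed single cannot rule out the pair, build in-frame deletions of the leader, the partner, and both at once. Compare replicated growth curves with the parent's. This argument assumes a complete, repressed pathway, and experimental support is thin, so keep a single if it matches the double.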